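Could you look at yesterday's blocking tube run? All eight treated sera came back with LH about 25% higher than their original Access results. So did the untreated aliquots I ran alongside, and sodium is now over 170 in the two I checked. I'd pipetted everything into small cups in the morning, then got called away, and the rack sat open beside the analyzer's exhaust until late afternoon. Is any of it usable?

The LH values aren't reportable, because the samples evaporated. Losing about a fifth of the water would raise LH by 25% and take sodium from 140 to 175, which matches what you saw.

Treated and untreated aliquots rose together, which suggests no blocking effect, but treat that as provisional because the cups may have dried unevenly. I wouldn't correct the results using sodium or add water back. This run gives you no reason to change the originals.

Repeat all eight pairs from the capped parent tubes, checking their sodium first, or request fresh serum if there is too little. Incubate capped and fill the cups just before loading, away from the exhaust. If you're called away, cap and refrigerate everything. If a treated aliquot alone rises on the repeat, don't report it, and check that serum on another platform, since blocking tubes can falsely raise Access LH.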